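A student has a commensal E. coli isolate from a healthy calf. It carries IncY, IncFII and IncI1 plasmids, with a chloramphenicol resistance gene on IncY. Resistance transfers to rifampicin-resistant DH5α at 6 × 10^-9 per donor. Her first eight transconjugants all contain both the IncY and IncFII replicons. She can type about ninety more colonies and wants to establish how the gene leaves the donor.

Question 1. Where should the ninety colonies come from?

She should split four independent donor cultures among counterselectable DH5α, HB101 and a non-K-12 strain, then type thirty colonies per recipient for the gene and all three replicons. Rare transfer can select rearrangements, and even recA⁻ recipients may recover different ones. Ninety DH5α colonies would describe only DH5α.

Question 2. How can she distinguish poor conjugation from a rare rearrangement?

After comparing plasmid structures with the donor's, she should transform each product into one plasmid-free host and re-mate into a common recipient and its original recipient. A leap in frequency suggests that rearrangement limited the first round. No transfer suggests a missing helper. She can test dependence by mating strains carrying IncY alone, with the suspected helper, and with a transfer-defective helper, reporting detection limits.

Question 3. Must the recipients give different answers?

No. The evidence is thin, and other laboratories' results are mixed. She should check by tabulating each recipient separately and add another if they disagree. Her proportions need not reflect natural rates.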